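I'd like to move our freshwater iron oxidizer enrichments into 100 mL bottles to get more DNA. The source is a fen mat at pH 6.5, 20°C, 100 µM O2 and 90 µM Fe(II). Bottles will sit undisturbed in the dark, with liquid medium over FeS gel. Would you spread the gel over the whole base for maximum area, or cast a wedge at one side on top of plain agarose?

Before maximising the area, consider that your iron source would also be the surface on which everything lands. Directly against a source of one substrate, a second substrate that reacts with it can be almost absent. Cells that need both are in difficulty if gravity deposits them there.

With full coverage, every sinking floc meets FeS. In small tubes, oxygen at that surface is nearly zero, and Gallionellaceae enrich less well, probably because they travel down with their oxides. I suspect that bottles would behave similarly, giving you plenty of rust but a smaller share of the DNA you want. Their different depth and width mean that you'll have to check.

I would cast the wedge, keeping a broad shelf of bare agarose beside it. Use 0.5% agarose for the base. Mix FeS suspension 1:1 with medium, add 1.3% agarose, autoclave, and let it set with the bottle tilted. Match the liquid to the fen's Na, K, Mg and Ca, and begin with air overhead.

Don't assume that tube volumes will scale. Over two weeks, measure O2 and Fe(II) right at the shelf in uninoculated bottles, trying different wedge sizes and liquid depths to approach 100 and 90 µM. Then compare the shelf deposit by qPCR with that from a fully covered bottle before committing the batch.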